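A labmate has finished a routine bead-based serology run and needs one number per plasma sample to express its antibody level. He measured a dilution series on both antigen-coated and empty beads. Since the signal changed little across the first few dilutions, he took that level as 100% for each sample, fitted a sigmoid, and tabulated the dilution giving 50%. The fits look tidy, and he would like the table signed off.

The table may have lost its most useful information. A flat stretch does not mean that all samples have hit the same ceiling. One plasma can flatten a thousand times higher than another, and that height can reflect antibody level. Both percentage scaling and individual midpoints erase it. Replot the original signals together. If their tops are far apart, report log(antigen-bead signal / empty-bead signal) at one reproducible, near-maximal dilution, trying 1/100 first. Before signing off, compare this score and the midpoints with a separate quantitative assay by Spearman correlation, since platforms may differ.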